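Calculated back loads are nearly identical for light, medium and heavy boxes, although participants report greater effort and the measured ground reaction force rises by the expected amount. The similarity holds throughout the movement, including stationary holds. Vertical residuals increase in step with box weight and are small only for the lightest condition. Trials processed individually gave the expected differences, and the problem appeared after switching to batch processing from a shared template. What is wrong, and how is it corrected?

The batch is almost certainly using the light box's load for every trial, inherited from the shared template. The force plates register the real weight, but the model doesn't carry it, so the difference ends up in the vertical residual. Back loads calculated from the upper body then barely change.

To confirm, take a stationary hold from a heavy trial. The extra residual should equal the difference between the heavy and light box masses multiplied by 9.81, or about 49 N for every 5 kg. Then compare the setup generated by the batch with the one that worked individually. Look for a fixed box mass, or a path that always points to the light condition's model or hand force file. If the setup looks right, check whether the script changes the mass after the model is initialised or saved, so that the change never takes effect.

Have the script read each trial's box mass from a lookup table and write a separate setup, updating either the hand forces or the box's mass and inertia. Using both would count the load twice.

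Check one trial per weight against your individual results, then rerun inverse dynamics and everything downstream. Discard any body mass adjustments made to reduce these residuals, and add an automatic flag for holds with vertical residuals above about 10 to 20 N.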